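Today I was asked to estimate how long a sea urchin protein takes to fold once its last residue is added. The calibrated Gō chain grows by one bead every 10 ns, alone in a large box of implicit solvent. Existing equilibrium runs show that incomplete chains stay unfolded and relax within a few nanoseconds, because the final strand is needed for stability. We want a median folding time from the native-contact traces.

Do I need to slow the additions? Fast growth can produce excess native contacts inside a ribosome tunnel, apparently because new residues arrive before the chain has diffused along the passage. That can affect even a protein that folds only after release, and there I would time escape and compare against tenfold slower growth.

But this chain is alone in open solvent. It has no walls to pack against and no passage to clear, so tunnel transport places no limit on the interval. The ordinary concern is whether the chain can relax between additions, and the equilibrium runs already indicate that it can.

I will keep 10 ns and launch independent trajectories, starting each clock when the last bead appears. I will take the folded threshold from the valley between the folded and unfolded native-contact distributions, then record the first sustained crossing in each run. Runs that have not folded will count as longer than the observation time. Once well over half have folded, I will report the median with a bootstrap interval, labeled as model time.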